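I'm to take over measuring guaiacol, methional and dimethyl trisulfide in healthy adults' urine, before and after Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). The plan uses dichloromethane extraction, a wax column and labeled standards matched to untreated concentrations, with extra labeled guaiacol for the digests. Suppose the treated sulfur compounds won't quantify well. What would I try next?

Before changing columns, I should ask why only guaiacol gets extra standard. Presumably its hydroxyl marked it out as something that could be conjugated. So we're forecasting a treatment's effect from the structures of the things we measure.

But a treatment acts on the whole sample, including material nobody has identified. A molecule's structure can't tell me how much of it that material will yield overnight.

My two sulfur compounds have no obvious conjugation site, and are spiked as if they'll stay put. If they climb, they'll dwarf their standards and overshoot the calibration. I could spend weeks on extraction without helping, since better recovery lifts analyte and standard together.

And they do climb under these conditions: methional about 11-fold, dimethyl trisulfide about 16-fold. Their precursors are unknown, so I have to size the spikes from measured release. My next move, better made before the first run, is a separate standard mixture for treated urine. Taking 0.2 µg/L as the untreated level, a 10 mL aliquot starts with 2 ng of each, which calls for 22 ng of labeled methional and 32 ng of labeled trisulfide, added after incubation. Those factors rest on few people, so I'll calibrate from 1:5 to 5:1, pilot several individual urines and move each spike toward 1:1.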